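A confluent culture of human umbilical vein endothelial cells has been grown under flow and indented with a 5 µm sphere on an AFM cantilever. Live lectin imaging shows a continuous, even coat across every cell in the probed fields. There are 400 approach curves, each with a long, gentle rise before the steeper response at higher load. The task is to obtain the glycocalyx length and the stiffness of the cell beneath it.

Begin with what lies under the sphere. On patchy tissue, some curves come from bare cells whose stiffening with depth imitates a short brush, so curves must be sorted first. Here the coat is continuous and every curve shows a soft outer layer. One model therefore describes them all.

The coat and cell carry the same force in series. Near maximum load the coat is almost fully compressed, so further travel only bends the cantilever and indents the cell. For probe radius R and indentation δ, fitting F = (16/9)E√R δ^(3/2) there gives the cell modulus E and contact position Z₀.

At lower forces, inverting that relation gives δ = [9F/(16E√R)]^(2/3). Advancing the piezo position Z closes the gap, while deflection d and indentation widen it. Hence the separation is h = Z₀ − Z + d + δ.

The brush filling this gap exerts F = 50k_BT R N^(3/2) L exp(−2πh/L), where k_BT is thermal energy. Fit over 0.2 < h/L < 0.9 for length L and grafting density N. Then pool the curves as usual and report geometric means of L and E.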